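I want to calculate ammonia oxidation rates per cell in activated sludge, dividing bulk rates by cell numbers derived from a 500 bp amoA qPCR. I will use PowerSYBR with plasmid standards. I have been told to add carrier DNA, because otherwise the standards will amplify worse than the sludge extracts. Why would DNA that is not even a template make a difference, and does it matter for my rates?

The cause of the gap is low total DNA, but why extra DNA helps is unknown. It may block adsorption to the plastic or bind excess dye, and some of the gain could be a change in the fluorescence curves rather than better amplification.

The effect itself is clear. In long-amplicon PowerSYBR assays, DNA-poor standards show lower efficiencies than DNA-rich extracts, even with an acceptable slope. Neither template type nor target copy number accounts for it. The extracts' copy numbers come out too high, and since those go into your denominator, your per-cell rates come out too low.

Carrier largely aligns the measured efficiencies and reduces the error. If your standard is circular, counts can remain about threefold high, which would leave your rates about threefold low, so allow for that when comparing them with rates from cultures.

Choose a carrier your primers do not match, normally pUC19, and add it at 0.05 ng/µL final to the entire master mix. Run standards, sludge and blanks with it, and calculate your rates from those counts.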